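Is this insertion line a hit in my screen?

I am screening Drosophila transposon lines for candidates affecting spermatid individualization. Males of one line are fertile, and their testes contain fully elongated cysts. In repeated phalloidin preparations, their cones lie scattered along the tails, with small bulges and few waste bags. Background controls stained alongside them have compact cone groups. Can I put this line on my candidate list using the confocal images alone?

The scattered cones are what matters here, and yes, they are enough to list the line.

Phalloidin misleads when a normal-looking stain is taken as proof that individualization worked. Orderly cones can travel without enclosing spermatids or stripping their cytoplasm, so a claim of normality needs electron microscopy. Your stain already shows a reproducible abnormality, so there is no reassuring result that could be a false negative. Fertility does not contradict it, because a male can breed using whichever cysts succeed.

Go ahead with the ordinary scoring.

1. Dissect several mutant and control males of the same age, with two to four days being suitable. Rear them under the same conditions.
2. Fix, stain and mount both groups together, handling them gently. Leave out torn or crushed testes by the same rule in each group.
3. Image the full length of each testis with the same settings, taking stacks deep enough to include whole cone groups.
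4. Define what counts as scattered, hide the genotypes, and classify each complex that has left the nuclei as compact or scattered. Count each one once.
5. Record bulge size and the numbers of bulges and waste bags.
6. Summarize the values per male beside the controls, and save representative images with the screen record.

If your existing preparations meet those conditions, simply score them. You do not need thin sections to make this decision.

Describe the line as fertile, with scattered cones and reduced bulges and waste bags suggesting defective individualization. Label your numbers as the fraction of abnormal complexes, since that is what you counted. When you later characterize the candidates, confirm that the insertion causes the phenotype and look at mitochondrial differentiation and axonemal tubulin polyglycylation, because an earlier fault can disturb individualization indirectly. Neither follow-up needs to delay adding this line to your list.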